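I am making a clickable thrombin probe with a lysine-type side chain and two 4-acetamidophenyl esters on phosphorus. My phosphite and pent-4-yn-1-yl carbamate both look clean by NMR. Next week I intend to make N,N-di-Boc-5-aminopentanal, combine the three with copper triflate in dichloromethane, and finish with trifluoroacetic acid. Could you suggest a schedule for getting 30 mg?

Build the schedule around 5-azidopentanal. Your di-Boc aldehyde is likely to return a twentieth of the theoretical product or less, possibly because it loses a Boc under Lewis acid and cyclises. The azide should give nearer two-thirds.

Start by heating 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Extract with ether and wash out all inorganic azide before using dichloromethane, acid or copper. Given the explosion risk, stay small, use a shield and do not distil. Oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, from 0 °C to room temperature.

Change the catalyst as well, because your phosphite needs boron trifluoride etherate in acetonitrile. Allow 16 hours at room temperature for the condensation. Then replace the acid deprotection with about three days over polymer-supported triphenylphosphine in wet THF, and filter.

My yield estimate has little precedent behind it, so rehearse both steps and divide your target moles by their combined fractional yield. Verify azide loss by infrared, and the alkyne and esters by NMR and mass spectrometry.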